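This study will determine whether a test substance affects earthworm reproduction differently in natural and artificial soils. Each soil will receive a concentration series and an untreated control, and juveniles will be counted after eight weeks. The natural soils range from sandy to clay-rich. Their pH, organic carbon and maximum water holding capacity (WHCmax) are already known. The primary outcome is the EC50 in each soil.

Comparisons will be made at a common matric potential. We will not apply 40–60% of WHCmax throughout, because that range, although appropriate for artificial soil, can leave fine soil around −1,600 hPa or drier. Soil type would then be confounded with water stress.

Before exposure, triplicate retention measurements spanning pF 0 to at least 2.5 will be fitted by least squares to θ = θr + (θs − θr)/[1 + (αh)^n]^(1 − 1/n). Here θ is volumetric water content, θr and θs are its residual and saturated values, h is suction, and α and n are shape parameters. Every soil will be wetted to the potential of artificial soil at 55% of WHCmax, expected near −40 hPa (pF 1.6). Settings of roughly 65–80% are anticipated in natural soils and will be documented.

Worm-free vessels will be checked after two days, and water contents more than 10% from target will be corrected. Because this potential is not an established optimum, control reproduction will be compared first. EC50 differences will then be examined against organic carbon and pH.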